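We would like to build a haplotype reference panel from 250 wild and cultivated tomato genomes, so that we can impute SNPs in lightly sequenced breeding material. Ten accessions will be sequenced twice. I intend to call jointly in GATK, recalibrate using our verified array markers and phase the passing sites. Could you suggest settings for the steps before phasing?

The choice that deserves most attention is which markers train the model. With tomato, using every verified marker can enlarge the passing set by around a quarter relative to the recipe below. False calls are the likely reason, and errors in a panel can spread to imputed samples.

Begin by extracting the marker sites from your raw joint calls. Reject a site for any of QD < 2, FS > 60, MQ < 40 or SOR > 3. Set the retained sites as training and truth with 95% prior confidence, roughly 13 in Phred units. Model DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, and filter the full raw SNP set at the 99.9% tranche.

An allele missing from the panel cannot be imputed, so make a companion run with all markers and the same settings. Use your ten duplicates to compare concordance at newly admitted and shared SNPs, within frequency and missingness bins. Should the new sites be numerous and just as concordant, validate a few in distant wild accessions and add the set once confirmed. Otherwise, phase the SNPs from the cleaned run.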